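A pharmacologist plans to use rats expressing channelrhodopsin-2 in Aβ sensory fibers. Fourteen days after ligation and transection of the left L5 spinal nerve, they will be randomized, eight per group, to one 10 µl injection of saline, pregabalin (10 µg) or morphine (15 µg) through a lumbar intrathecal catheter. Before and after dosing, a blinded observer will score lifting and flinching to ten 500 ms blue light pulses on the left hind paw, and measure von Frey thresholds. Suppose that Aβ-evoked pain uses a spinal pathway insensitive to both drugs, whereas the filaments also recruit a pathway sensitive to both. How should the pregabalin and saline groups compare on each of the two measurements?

I start with what each stimulus recruits. Light drives the channelrhodopsin-bearing Aβ fibers, whose pain pathway is assumed to ignore both drugs. Filaments deform the skin and engage an additional, drug-sensitive pathway, so pregabalin has something to act on only in that test.

Could pregabalin suppress withdrawal through sedation or clumsiness instead? It can at sufficient doses, and both readouts depend on movement. But 10 µg is roughly 0.04 mg/kg in a 250 g rat, far below systemically sedating doses, and it is a modest intrathecal dose at which I would expect little motor impairment. Impairment large enough to mimic analgesia should also reduce the light-evoked lifting and flinching, so preserved light responses would argue against it.

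I also wonder whether the resistant Aβ pathway could keep triggering withdrawal to the filaments and conceal the drug effect. It would have to set the threshold entirely on its own. Since the filaments recruit both pathways, removing one contribution should make more force necessary, although the remaining Aβ input may limit the recovery.

I therefore expect the pregabalin and saline groups to have similarly high light-evoked scores, with little change from before dosing. On von Frey testing, pregabalin should raise the left paw's withdrawal threshold above both its predose value and the saline group's, perhaps without fully restoring normal sensitivity, while saline thresholds stay low.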